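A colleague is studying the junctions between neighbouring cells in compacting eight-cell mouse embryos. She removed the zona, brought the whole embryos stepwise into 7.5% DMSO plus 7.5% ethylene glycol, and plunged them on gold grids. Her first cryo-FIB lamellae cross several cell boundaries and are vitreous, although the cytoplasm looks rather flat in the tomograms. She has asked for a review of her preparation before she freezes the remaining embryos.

Keep 7.5% of each cryoprotectant and freeze the rest in the same way. That is the appropriate dose for an intact mouse embryo about 80 µm across.

Flat contrast does raise the question of excess cryoprotectant, which makes protein harder to distinguish from solvent and impairs particle alignment. The excess arises when a whole-embryo recipe is carried over to something much smaller. Isolated 6/8-cell blastomeres, about 35 µm across, vitrify in only 2.33% of each, although 1.75% is insufficient. For such cells, one titrates down to the lowest reliable dose.

Her embryos went onto the grid whole, so the recipe still matches the specimen. Cutting it to a third would risk crystalline ice, and separating the cells would destroy the junctions she wants to see.

She should equilibrate in KSOM with 1.75% of each agent for 3 minutes, 2.33% for 3 minutes, 3.5% for 6 minutes and 7.5% for 3 minutes. She can then blot, plunge and mill across the contacts, checking the ice in each lamella as usual.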